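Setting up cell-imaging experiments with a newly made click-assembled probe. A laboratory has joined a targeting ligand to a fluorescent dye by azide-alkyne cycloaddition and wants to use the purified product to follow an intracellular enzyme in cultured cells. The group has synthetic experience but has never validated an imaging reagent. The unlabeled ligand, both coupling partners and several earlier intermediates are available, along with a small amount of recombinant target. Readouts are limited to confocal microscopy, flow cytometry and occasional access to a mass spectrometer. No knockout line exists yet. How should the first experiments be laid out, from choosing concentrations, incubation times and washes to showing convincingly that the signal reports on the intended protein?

First confirm that the conjugate still binds. Compare it with the unlabeled ligand against recombinant enzyme, and check by LC-MS that it is free of unreacted dye. Also click the dye onto an inactive ligand analog, if an intermediate provides one, as your negative control. If your dye partner is an aryl azide, use an azide-free version, such as the amine, for any dye-only control. The azide, which the finished probe lacks, may label reactive protein thiols.

Use flow cytometry to screen 10 nM to 3 µM probe at 15, 60 and 120 minutes, with DMSO below 0.5%, unstained cells and a viability stain. Run each with and without a 30 minute pretreatment with 20 to 100-fold excess unlabeled ligand, kept present throughout. Choose the lowest concentration giving a large competable signal. Compare no wash with three five-minute washes in warm medium, since reversible probes can wash out.

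Then image live cells in phenol red-free medium at fixed settings, alongside competition and the negative control. Puncta often mean lysosomal trapping, and cationic dyes favor mitochondria, so check with organelle markers. If nothing enters, try a more permeable dye such as silicon rhodamine.

The convincing evidence is genetic, and you don't need a knockout. Signal should fall with two independent siRNAs, with knockdown verified, and rise with overexpression of a fluorescently tagged target. Tagged cells give you colocalization and untransfected neighbors as internal controls, provided you check bleed-through. Repeat on three separate days, ideally adding competition by a structurally unrelated inhibitor.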